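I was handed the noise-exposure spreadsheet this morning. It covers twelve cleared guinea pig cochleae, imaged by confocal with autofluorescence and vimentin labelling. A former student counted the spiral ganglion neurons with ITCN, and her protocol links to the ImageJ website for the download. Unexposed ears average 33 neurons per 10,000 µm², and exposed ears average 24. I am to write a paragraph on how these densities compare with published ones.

My first thought was that even the exposed ears look healthy, since normal is around 20. But a control mean above 30 makes me doubt the scale, and the download link suggests why. The ImageJ website's ITCN reportedly has no threshold control and runs at 0.0, finding about 60% more neurons than a human counter. Correct cell dimensions would not have prevented that.

I will look for a threshold box in her copy. If it is missing, my best option is to redo the counts at 0.1 in the other version, from UC Santa Barbara. Failing that, I multiply by 0.63, which turns 33 into about 21 and 24 into about 15. The proportional loss stays the same, but the exposed ears now fall below normal.

That factor is thinly supported and only suits rough whole-cochlea means. I would rather get my own by counting some of her outlines blind, covering all turns, and dividing my total by hers. I also need each paper's version and threshold before comparing, and my paragraph must state ours, along with any rescaling.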